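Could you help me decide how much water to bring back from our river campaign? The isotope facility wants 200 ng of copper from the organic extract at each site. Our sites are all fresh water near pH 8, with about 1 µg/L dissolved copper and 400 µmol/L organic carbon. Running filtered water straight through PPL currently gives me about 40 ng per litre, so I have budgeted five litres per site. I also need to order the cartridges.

Settle the loading pH before ordering, because it could halve your volume. At pH 8, much of the organic copper washes through on charged ligands. At pH 2, PPL holds around four times the carbon with about half the copper per carbon, so plan provisionally on 40 × 4 × 0.5 = 80 ng per litre.

1. Filter a representative sample and bring half to a measured pH of 2 with trace-metal-grade HCl.
2. Extract both halves in replicate, with blanks, since your river's gain may differ.
3. Divide 200 ng by the corrected yield per litre. Doubling would mean 2.5 litres, so collect three for a margin.
4. Allow at least a gram of sorbent per millimole of carbon. Three litres contain 1.2 mmol, so two 1 g cartridges per site will suffice.

Your isotope values will represent copper extractable by PPL at pH 2. Acid can redistribute copper, so test an inorganic spike and include natural-pH extracts before attributing those values to native complexes. Budget for no gain at any mid-estuarine sites you add later.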